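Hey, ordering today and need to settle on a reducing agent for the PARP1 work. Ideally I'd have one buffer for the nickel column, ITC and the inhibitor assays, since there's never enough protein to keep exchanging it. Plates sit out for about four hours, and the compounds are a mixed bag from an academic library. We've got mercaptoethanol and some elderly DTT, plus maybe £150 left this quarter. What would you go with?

Buy TCEP hydrochloride. A gram or two should fit your budget. At 0.5 mM it suits nickel resin, behaves better than DTT in ITC and easily lasts four hours.

Try 25 mM HEPES pH 7.5 with 150 mM NaCl, adding salt and imidazole for the column. Avoid phosphate, where TCEP is less stable, and EDTA. Neutralise a 0.5 M stock and freeze aliquots. You will still need one dialysis before ITC, so save the dialysate for diluting compounds.

The catch is that TCEP, like DTT, lets redox cyclers make peroxide. Retest hits with catalase, and with 1 mM fresh mercaptoethanol to flag thiol-reactive compounds. Bin the elderly DTT.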